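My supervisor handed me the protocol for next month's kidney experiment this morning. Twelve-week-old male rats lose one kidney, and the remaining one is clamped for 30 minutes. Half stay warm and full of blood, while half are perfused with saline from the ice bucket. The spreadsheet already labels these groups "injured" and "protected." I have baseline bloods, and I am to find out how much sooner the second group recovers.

Those labels may be backwards. Warm kidneys should be recovering by day 3, whereas saline-flushed ones can peak higher in creatinine and remain necrotic through day 5. Cooling only pays with a suitable fluid, and saline seems about equally damaging at 4 and 15 °C. I will rename the groups by treatment, add HTK preservation solution at 4 °C as the gentler flush, and keep ischemia times identical. Not every laboratory sees this pattern, so I will check it with a two-sided pilot comparison of creatinine and day 5 histology.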